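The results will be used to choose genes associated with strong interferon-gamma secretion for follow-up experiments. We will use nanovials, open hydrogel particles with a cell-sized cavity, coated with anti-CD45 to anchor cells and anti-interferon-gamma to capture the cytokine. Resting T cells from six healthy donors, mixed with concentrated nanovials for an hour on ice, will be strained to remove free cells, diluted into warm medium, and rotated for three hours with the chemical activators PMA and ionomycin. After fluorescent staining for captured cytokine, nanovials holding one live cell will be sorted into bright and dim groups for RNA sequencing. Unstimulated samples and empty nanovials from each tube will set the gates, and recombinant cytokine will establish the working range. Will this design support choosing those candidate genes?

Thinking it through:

Because the cavities are open, some interferon-gamma will escape its own nanovial and could brighten a neighbour. That would matter most while the particles are crowded together, but your cells are then resting and on ice, so they should secrete essentially nothing. Production starts only after free cells are removed and the suspension is diluted and rotating. Escaped cytokine then spreads through a large volume, while each secreting cell sits micrometres from its own capture surface. Empty nanovials in the same tube sample that shared background, so your gates account for it.

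The capture antibodies could also fill up, making moderate and strong secretors look alike. Your recombinant standard will show where that happens, and separating bright from dim needs only a reliable ordering. Cells that detach or die drop out at the sort, and requiring one live cell keeps doublets from posing as strong secretors. Any effects of anchoring through CD45 are shared by both groups, and PMA and ionomycin act downstream of the receptor signalling that CD45 regulates.

The RNA is collected after the cytokine has accumulated, so the two measurements cover slightly different times. Over three hours of continuous stimulation, however, they should still reflect the same response. Bright cells will probably include more memory and effector cells, and their characteristic genes will come along with them. Those genes really are associated with strong secretion, which is what you are selecting for, and whether they drive it is the question your follow-up experiments will answer. With both groups drawn from each of six donors, differences between people will not be confused with differences in brightness.

Yes, I am reasonably confident that this design will support choosing candidate genes associated with strong secretion under this stimulation. The cold loading, dilution and controls already deal with the main ways a cell could be assigned the wrong signal, so go ahead as planned.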